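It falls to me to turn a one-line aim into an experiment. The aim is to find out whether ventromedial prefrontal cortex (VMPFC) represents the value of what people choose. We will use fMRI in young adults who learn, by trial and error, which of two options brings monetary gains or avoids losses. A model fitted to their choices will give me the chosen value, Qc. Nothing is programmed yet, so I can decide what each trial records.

The most important decision is to record confidence. It rises with Qc, and in young adults who rate it during gain and loss learning, it predicts VMPFC activity during option viewing better. Qc shows an effect alone but no clear average effect beside the ratings. I therefore need both in one regression.

I'll display the options for 1.5–3.5 seconds, hide them for 0.5–3 seconds, and then reveal the button mapping. After the choice and before feedback, I'll ask for the probability that the better option was chosen. The scale will run from 50% to 100% in 5% steps, with a random cursor start.

To reward honesty, I'll select one random trial per run and draw a number r between 50% and 100%. If the rating is at least r, a correct choice earns 5 game euros, worth €0.30 each. Otherwise, that bonus is paid with probability r.

I'll z-score Qc and confidence within participant and run. I'll pool gains and losses when doing so, because standardising them separately would erase people's higher confidence for gains. Both variables will modulate a single option-viewing regressor, with serial orthogonalisation off so that entry order doesn't allocate their shared variance.

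Starting with a pilot, I'll inspect collinearity and fit Qc with and without confidence in one independently defined VMPFC mask. All other regressors will stay fixed. I'll test each joint coefficient against zero and compare the two with a paired t-test.

This ranks predictors without telling me what the region computes, because ratings could be a better reading of subjective value than Qc is. If Qc stays significant, I'll report value beyond rated confidence. If it doesn't and confidence is stronger, I'll say that ratings explain the activity better and value remains possible. With any other outcome, I'll gather more data or redesign the task.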